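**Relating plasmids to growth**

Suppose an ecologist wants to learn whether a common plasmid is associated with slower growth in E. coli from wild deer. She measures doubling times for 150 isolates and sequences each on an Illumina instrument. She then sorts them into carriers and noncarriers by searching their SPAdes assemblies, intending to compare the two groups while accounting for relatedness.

The comparison requires that noncarriers be verified in the reads. Assembly can delete an entire plasmid from both the contigs and the final graph, placing true carriers in the wrong group and distorting any growth difference.

Each supposed noncarrier's trimmed reads should therefore be aligned jointly to its assembly and the plasmid. The isolate is reassigned if nearly every plasmid base is covered and the ratio of median plasmid to median chromosomal depth matches that of established carriers. Uncertain cases require PCR on the sequenced extract before doubling times are compared.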